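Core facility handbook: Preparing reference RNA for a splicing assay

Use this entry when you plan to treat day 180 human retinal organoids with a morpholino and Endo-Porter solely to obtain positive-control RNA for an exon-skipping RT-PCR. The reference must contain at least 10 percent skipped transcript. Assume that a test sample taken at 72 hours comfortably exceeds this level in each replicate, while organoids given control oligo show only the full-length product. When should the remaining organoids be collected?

Collect them now. Four weeks of dosing is appropriate when early skipping is insufficient or a slowly developing phenotype is needed, because the effect of a morpholino can keep increasing in retinal organoids of this age. This job requires only a splicing result, and the batch already meets its specification.

1. Harvest the remaining treated organoids without another dose. Extra culture would spend time and reagent on skipping that the reference does not need.
2. Harvest the control group in the same session, so that the negative reference matches in age and handling.
3. Extract RNA, treat it with DNase and check its integrity, because a degraded reference could make a sound assay appear faulty.
4. Confirm the skipped fraction in the pooled RNA, since this is the material people will use.
5. Label the tubes with the concentration and the 72-hour collection time. The value describes this batch and should not be quoted as the oligo's maximum effect.
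6. Freeze single-use aliquots at −80 °C to avoid repeated thawing, and release the batch for use.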